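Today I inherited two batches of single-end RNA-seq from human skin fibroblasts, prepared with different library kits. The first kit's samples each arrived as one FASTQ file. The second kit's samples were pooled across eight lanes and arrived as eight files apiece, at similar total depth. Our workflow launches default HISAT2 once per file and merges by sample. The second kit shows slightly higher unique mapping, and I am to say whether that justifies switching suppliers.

A quick recommendation could credit the kit with something our workflow did. Aligning by lane gives me eight independent processes, each learning splice sites from an eighth of the reads. Learned sites appear mostly to expose other places a read could fit, so the lane runs can label a read unique when a combined run would find it ambiguous.

With single-end reads, I would expect something like half a percent more unique reads and a few percent fewer secondary alignments, with hardly any movement in alignment rate. That guide is thinly supported and may vary with depth and read length, but it could cover a slight advantage.

First I will take one eight-lane sample and feed all its files to a single process. I will work out 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments, match unique reads by name to see which moved, and check mismatch rates. Then I will realign the remaining samples with one process each. Only a difference that survives belongs in my assessment of the kits.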